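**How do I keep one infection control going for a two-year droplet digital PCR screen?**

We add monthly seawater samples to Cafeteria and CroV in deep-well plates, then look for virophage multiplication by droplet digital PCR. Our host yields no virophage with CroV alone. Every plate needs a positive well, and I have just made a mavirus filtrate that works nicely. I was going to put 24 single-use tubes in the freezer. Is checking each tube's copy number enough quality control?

A droplet turns positive whenever it contains amplifiable target DNA, whether or not that DNA came from an infectious particle. Your tubes could therefore pass every check and still fail as controls, since mavirus reportedly does not survive freezing. Little evidence backs that report, so try a thawed tube in a coinfection.

For your supply, bank cells that have integrated mavirus. Put fresh filtrate through 0.22 µm twice, then dose your host at various levels with CroV omitted. After a week of passaging, wash the cells and measure polymerase B against a host reference gene. Take a culture with 0.1–0.3 copies per genome, dilute to 0.3 cells per well in several plates, and cryopreserve the clones that test positive.

Ahead of each monthly run, induce a revived clone with CroV and double-filter when nine-tenths of the cells are dead. You will usually need one amplification in your ordinary host, with CroV at a multiplicity of 0.1. Keep mavirus at 0.01 or below, because excess inhibits its helper. Refrigerate the filtered product for up to two weeks. Your quality check is that copies increase with CroV and do not increase without it.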